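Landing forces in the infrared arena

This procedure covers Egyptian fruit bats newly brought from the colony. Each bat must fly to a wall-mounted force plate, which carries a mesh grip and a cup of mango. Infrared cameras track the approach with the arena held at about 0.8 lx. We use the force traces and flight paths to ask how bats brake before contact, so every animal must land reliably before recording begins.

1. Begin at about 28 lx. Newcomers started at recording brightness may never qualify, although they can land there once the arena is familiar. They probably learn the layout by sight.
2. Bolt the plate in its final position and mark it. Bats appear to steer partly from memory, so even a 15 cm displacement can spoil dim landings.
3. Allow free flight until they discover the mango. Put inaccessible fruit elsewhere so that odor does not identify the plate.
4. With the lamps still on, vary release points and give three minutes of rest after landings. Require 80% success on two consecutive days, which shows that the location is learned.
5. Dim to 0.8 lx, move nothing, and retrain each bat to that standard before recording. Passing under lamps does not establish readiness without them.
6. Accept landings after several passes, logging direct ones separately, because trained bats circle more in low light.

This sequence rests on few animals, so chart each bat's daily success. If one stalls after dimming, extra lit practice is sensible but untested.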